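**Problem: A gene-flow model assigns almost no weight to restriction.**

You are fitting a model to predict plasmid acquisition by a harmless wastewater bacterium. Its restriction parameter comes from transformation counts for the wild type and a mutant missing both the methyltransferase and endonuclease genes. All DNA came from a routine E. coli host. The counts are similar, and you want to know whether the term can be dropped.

**Possible cause:** The input may compare two different barriers. Methyltransferase loss can release a repressed nuclease that targets methylated plasmid, concealing the benefit of removing restriction.

**Remedy:** Keep the term until you have knocked out the endonuclease by itself. Refit using that strain's efficiency divided by wild-type efficiency, measured with unprotected plasmid. Drop the term for this plasmid only if the ratio lies tightly around one.

**Check:** Transform the double mutant with self-derived and wild-type-derived plasmid. A deficit with the latter, relieved by restoring the methyltransferase, indicates that the original parameter was unreliable.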